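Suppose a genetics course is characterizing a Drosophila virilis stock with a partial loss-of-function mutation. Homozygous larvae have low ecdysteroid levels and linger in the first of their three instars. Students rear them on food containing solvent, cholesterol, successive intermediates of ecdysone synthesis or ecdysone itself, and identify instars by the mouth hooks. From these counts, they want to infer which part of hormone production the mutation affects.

A molt shows only that hormone crossed a threshold. Output depends on both substrate and enzyme capacity, so surplus substrate can lift a weak pathway over the first threshold without bypassing its defect. Reaching the second instar is thus compatible with faults almost anywhere.

Reaching the third is more demanding. Record every larva's stage just before wild-type larvae pupariate, and let P, V and E be the third instar fractions on precursor, solvent and ecdysone. The achievable recovery is E − V, and the precursor delivers P − V. Its share is therefore R = (P − V)/(E − V), meaningful only when ecdysone works well.

Three predictions follow. If only supply is limiting, cholesterol gives R near one and development completes. If one reaction is limiting, R jumps to about one just beyond it. If many are weak, each later compound skips more of them, and R rises gradually.

Support comes from only a few melanogaster knockdowns, and dosing could mimic a gradient. Compare replicates and check enzyme transcripts in isolated ring glands.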